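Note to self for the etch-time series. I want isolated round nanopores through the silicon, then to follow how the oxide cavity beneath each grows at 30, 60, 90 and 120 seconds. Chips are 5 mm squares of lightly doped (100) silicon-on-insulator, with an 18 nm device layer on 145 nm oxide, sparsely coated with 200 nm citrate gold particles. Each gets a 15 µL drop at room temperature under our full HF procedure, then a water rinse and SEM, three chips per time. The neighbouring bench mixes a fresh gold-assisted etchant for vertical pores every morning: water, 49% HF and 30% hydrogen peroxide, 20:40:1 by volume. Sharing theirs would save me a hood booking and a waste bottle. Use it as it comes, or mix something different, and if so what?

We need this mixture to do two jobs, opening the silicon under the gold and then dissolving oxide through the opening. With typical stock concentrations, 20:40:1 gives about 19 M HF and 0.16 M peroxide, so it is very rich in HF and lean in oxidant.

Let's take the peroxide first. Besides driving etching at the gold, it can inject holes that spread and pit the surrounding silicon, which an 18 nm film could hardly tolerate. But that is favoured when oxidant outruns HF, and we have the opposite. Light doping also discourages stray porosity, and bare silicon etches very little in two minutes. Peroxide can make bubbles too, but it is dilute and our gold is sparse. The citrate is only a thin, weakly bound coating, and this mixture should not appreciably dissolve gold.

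The catalyst therefore outlasts its job. We need it to remove only 18 nm of silicon, yet it stays in oxidant for up to two minutes, and a round opening requires it to stop cutting after breakthrough. The neighbours' vertical pores show that their bath keeps gold cutting, which tells us nothing about stopping.

Our concentrations cannot settle that either. It took experiments on thin silicon on oxide, still few in number, to find that, at about 0.16 M peroxide, particles this large move along the film and cut slits up to micrometres long, despite the excess HF. With peroxide near 20 mM and the same HF, they come away and leave tiny round pores. The suspected reason is that the oxide blocks the downward path while plentiful oxidant sustains etching sideways.

So we should mix our own fresh bath of water, 49% HF and 30% peroxide at 160:320:1, under the full HF procedure. One part of 9.8 M peroxide in 481 gives about 20 mM, and the HF stays near 19 M. Let's etch a 60 second chip first and look across several micrometres by SEM for slits or elongated cavities. Circular cavities clear us to run the series, while slits mean halving the peroxide at the same HF.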